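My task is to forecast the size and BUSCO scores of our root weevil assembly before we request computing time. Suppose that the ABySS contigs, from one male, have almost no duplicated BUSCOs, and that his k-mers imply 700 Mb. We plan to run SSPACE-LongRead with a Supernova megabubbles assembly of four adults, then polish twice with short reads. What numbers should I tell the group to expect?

It would be easy to copy the contigs' figures forward. But there are two inputs, and the second holds alternative renderings of the same stretches. A step that seems merely to arrange pieces may also bring material in, and then both renderings can survive as if they were different things. My forecast has to start from whichever input repeats itself most.

That is the megabubbles assembly, which keeps both haplotypes, and mixing four animals probably adds to the trouble. Alleles would be laid down as distinct loci, pushing the length above 700 Mb and making ordinary gene families look enlarged. I can't give an exact excess, because the evidence on size comes from one species and one pipeline.

I'll tell the group that this guide is likely to leave many or most complete BUSCOs falsely duplicated, in spite of our clean contigs. I'll propose sequencing one adult and scaffolding with just one pseudo-haplotype from a pseudohap2 export. I won't promise low duplication for that either, since allelic copies sometimes remain. First I'll count its duplicated BUSCOs, scan for half-depth regions, and compare its length, without scaffolds under 250 bp, with that adult's own k-mer estimate. If these suggest haplotigs, I'll run Purge Haplotigs and redo all three measurements.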